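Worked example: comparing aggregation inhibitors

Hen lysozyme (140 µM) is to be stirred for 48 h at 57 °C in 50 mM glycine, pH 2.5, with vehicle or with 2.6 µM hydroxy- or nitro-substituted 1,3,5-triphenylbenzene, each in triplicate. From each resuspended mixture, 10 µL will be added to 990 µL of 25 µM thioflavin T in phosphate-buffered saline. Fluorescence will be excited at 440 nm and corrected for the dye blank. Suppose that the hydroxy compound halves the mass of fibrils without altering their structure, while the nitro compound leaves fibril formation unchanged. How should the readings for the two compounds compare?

Let's follow the fibrils. We start with equal lysozyme in each tube, and after 48 hours the hydroxy tube holds half the fibril mass, with the remainder in non-fibrillar forms that generally give little thioflavin T signal. We resuspend before sampling, so settled material is included. Some may stick to the walls or clump on entering neutral buffer, but with the same fibril structure and handling, we expect similar fractional losses throughout.

Next we dilute a hundredfold, giving at most 1.4 µM lysozyme in fibrils against about 25 µM dye. The dye is in ample excess and all samples are read at the same pH, so blank-corrected fluorescence should be proportional to fibril mass.

The compounds come along too, and we might suspect the nitroaromatic of quenching. However, it is now at 26 nM, about one molecule per thousand of dye. Even with a generous extinction coefficient of 10,000 per molar per centimetre, its absorbance would be only about 0.0003, and collisional quenching is negligible at that concentration. If it all stayed on the fibrils, we would have roughly one molecule per 54 lysozyme molecules, assuming most protein aggregates. It would need unusually tight, selective binding at dye sites to remove much signal, and we have no reason to expect that.

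So we expect the hydroxy compound to read about 50% of vehicle and the nitro compound about 100%. The hydroxy reading should be about half the nitro reading.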